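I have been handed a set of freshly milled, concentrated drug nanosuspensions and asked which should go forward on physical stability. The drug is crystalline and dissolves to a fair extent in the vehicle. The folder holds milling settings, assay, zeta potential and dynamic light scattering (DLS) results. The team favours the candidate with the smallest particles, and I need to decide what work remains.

My first question is whether anything in this folder could reveal a few large crystals. DLS describes the prevailing nanoparticles in a diluted aliquot, so sparse, settling needles can go unrecorded. Assay counts drug of any size, and zeta potential concerns aggregation. Meanwhile, solubility rises as radius falls, so the team's favourite may be the quickest to dissolve and feed growing crystals, particularly in the warm. I cannot rank anything until I have looked.

First, I will redisperse each fresh batch and examine it undiluted by optical microscopy at 200× and 500×. I will photograph the same number of fields each time and stop the slides drying, since drying could create crystals. Needles longer than 2 µm get scored as present or absent.

Second, I will log positive batches as initial failures and leave them out of the storage analysis.

Third, I will store the remainder sealed at room temperature and 40 °C for ten days, then repeat the microscopy. Accompanying DLS samples will be diluted with drug-saturated solution filtered at 0.1 µm.

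Fourth, I will reject anything with needles, however good its numbers. If I cannot get a microscope, the most I can report is that mean size changed little and crystal growth was not assessed.

Fifth, I will choose among the clear batches and confirm the choice on independent preparations and in the final vehicle. Should everything fail, I will try gentler milling and more steric polymer.

Given enough passes and failures, I can also fit ln[p/(1−p)] = a + bd for each condition, where p is needle probability and d is initial diameter. I would report the midpoint, −a/b, with its uncertainty. Negative b would mean finer is riskier.

The evidence behind this screen is narrow, so I will not borrow a size cutoff. Ten clear days will not establish shelf life either.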